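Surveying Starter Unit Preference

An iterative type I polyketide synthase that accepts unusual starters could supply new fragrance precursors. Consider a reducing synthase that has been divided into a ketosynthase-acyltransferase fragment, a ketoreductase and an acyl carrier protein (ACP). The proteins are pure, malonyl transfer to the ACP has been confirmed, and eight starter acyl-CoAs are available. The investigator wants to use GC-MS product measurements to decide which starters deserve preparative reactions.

A blank in such a survey is interpretable only once the proteins are known to condense something. Malonyl transfer gives no such assurance, because a well-loaded, excised ACP can be unproductive with its own functional ketosynthase. All eight starters might then be wrongly rejected.

The first run should therefore compare the native carrier with free-standing *E. coli* holo-ACP, using the expected natural starter. Changing the carrier can succeed where recloning and optimization fail. This rescue is documented for only one bird synthase, so it must be tested in each new system.

Verify ketosynthase priming and the loading of both carriers by mass spectrometry. Supply each at 100 µM holo protein, with 5 µM of each enzyme, 50 µM starter, 50 µM malonyl-CoA and 4 mM NADPH. After three hours, release the hydroxy acid with base, acidify, extract and silylate it. Accept only peaks that depend on the ketosynthase.

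Survey the starters with a productive carrier, remembering that yields with a substitute are not native rates. Should neither carrier work, the ketosynthase fragment is also suspect, and the undivided enzyme should be tried.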